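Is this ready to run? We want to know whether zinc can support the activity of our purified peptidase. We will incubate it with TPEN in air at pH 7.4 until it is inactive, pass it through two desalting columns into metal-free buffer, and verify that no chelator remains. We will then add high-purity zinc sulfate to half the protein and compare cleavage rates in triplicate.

Inhibition followed by rescue can mislead when the inhibitor has several targets, because the rescuing agent may simply disable it and spare them all. That happens in oxygenated cells: TPEN captures copper as well as zinc, and zinc loading prevents both losses, so rescue identifies neither metal.

For that to happen, though, the added zinc has to meet the chelator. Yours never will. The TPEN, with whatever it has captured, leaves during desalting, and adding zinc afterwards cannot bring any copper back. This is classical reconstitution of a metal-free enzyme.

Go ahead as written. Assay the stripped protein with and without zinc, side by side. If activity returns only with zinc, you can conclude that zinc supports this enzyme's activity.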